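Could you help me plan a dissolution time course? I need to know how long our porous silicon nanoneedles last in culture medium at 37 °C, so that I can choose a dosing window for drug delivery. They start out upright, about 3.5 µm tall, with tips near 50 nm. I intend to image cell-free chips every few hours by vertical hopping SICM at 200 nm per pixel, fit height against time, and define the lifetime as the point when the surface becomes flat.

Your endpoint could be met before anything dissolves. Bare, sharp, upright porous silicon needles are invisible in vertical scans at that sampling, so flatness cannot tell you their lifetime.

Build the time course around a pipette that points and hops at roughly 33° above the chip. Estimate the minimum hop from the starting height: 3.5 µm divided by sin 33° is about 6.4 µm, so set it comfortably higher. Shadows will initially run about 5.4 µm, from height divided by tan 33°, so follow needles whose bases you can see.

Start with an unexposed chip and confirm that its needles appear. Keep the viewing direction constant thereafter. Raw profiles will be step-shaped, and need slope correction followed by rotation. Nobody should assume yet that this yields exact heights, so anchor your curve with electron microscopy of matched chips at early, middle and late times.

If a vertical scan ever looks empty, examine a fresh patch at an angle before scoring it. Base your dosing window on the loss of needles in the tilted series.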